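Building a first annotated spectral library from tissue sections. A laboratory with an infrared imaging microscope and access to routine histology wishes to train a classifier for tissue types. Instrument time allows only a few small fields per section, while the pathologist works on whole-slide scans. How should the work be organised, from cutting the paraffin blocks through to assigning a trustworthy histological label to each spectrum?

Measure and then stain the same section, and have the pathologist annotate only the measured fields. An adjacent section is good for choosing fields but differs too much for labelling small structures.

1. Agree on five to eight classes with the pathologist. Favour more patients over more fields, with 20 to 30 as a starting point, and pilot the whole process on three blocks.
2. Cut a section about 5 µm thick onto calcium fluoride, a neighbour onto glass for H&E, and a spare.
3. Have the pathologist mark three to five fields on that H&E, covering each class across many patients.
4. Dewax the infrared section by a fixed protocol, such as three 5 minute xylene changes followed by ethanol. Dry it and check for residual wax near 1462 cm⁻¹.
5. Capture a visible overview of the whole section, then measure at 4 to 8 cm⁻¹ resolution, saving stage coordinates. Include a vessel, duct or edge in each field, since small fields are otherwise hard to relocate.
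6. Stain and scan that section, handling it gently because tissue lifts easily from calcium fluoride. Check beforehand that the scanner accepts the window.
7. Register the H&E to the overview, then refine each field against its amide I image with an affine transform. If you must search the whole slide for a field instead, label background in both images (from raw absorbance for infrared), cluster the tissue and use restricted mutual information. This penalises tissue paired with background, which plain mutual information can count as agreement. Either way, aim for one or two pixels of error on independent landmarks.
8. Show the field outlines in QuPath and have only unambiguous regions labelled, with a second reader checking a subset.
9. Transfer labels to the infrared grid by nearest neighbour interpolation. Trim two or three pixels from boundaries, and reject folds and weak or strongly scattering spectra.
10. Store each raw spectrum with its label, patient, field, position and batch.

Split training and test data by patient, because neighbouring spectra are near duplicates and inflate accuracy. If staining the measured section fails, use the neighbour and label only large, uniform regions. Where blocks can be cored, a tissue microarray fits many more patients into the same instrument time.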